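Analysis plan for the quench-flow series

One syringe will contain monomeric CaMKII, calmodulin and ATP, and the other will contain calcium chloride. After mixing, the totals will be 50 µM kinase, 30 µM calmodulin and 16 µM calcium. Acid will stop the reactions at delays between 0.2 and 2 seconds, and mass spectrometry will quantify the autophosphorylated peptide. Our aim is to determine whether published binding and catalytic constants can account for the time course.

Predictions will treat calcium loading as a time-dependent process drawing on a finite supply. At these delays, an equilibrium estimate of fully loaded calmodulin can exaggerate phosphorylation around 100-fold, making healthy enzyme appear inactive. The severalfold loss from ignoring kinase binding by partly loaded forms is far too small to cancel this.

1. We will write rate equations for all nine combinations of zero to two ions per lobe, with and without kinase, holding total calcium at 16 µM.
2. Each binding cycle will be constrained so that calcium and kinase strengthen each other's binding equally.
3. Paired, calmodulin-bound subunits will phosphorylate at about 1 per second with four ions and 0.05 to 0.1 per second with one loaded lobe.
4. We will vary uncertain constants, especially pairing affinity, and rank their partial rank correlations with output at each delay.
5. We will verify that fully loaded species never total more than 4 µM.

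The expected bias has not been validated experimentally, so we will overlay both predictions on the measured curve.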